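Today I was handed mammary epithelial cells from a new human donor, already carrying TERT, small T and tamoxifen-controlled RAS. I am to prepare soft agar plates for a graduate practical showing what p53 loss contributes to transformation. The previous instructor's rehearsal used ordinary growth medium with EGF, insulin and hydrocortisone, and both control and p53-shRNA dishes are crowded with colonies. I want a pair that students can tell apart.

I will withhold EGF, insulin and hydrocortisone for the first three days, plating washed cells with RAS inducer in both agar layers and the overlay. After that, I will feed complete medium plus inducer until about week three. Constant supplementation can let p53-intact cells form colonies, so merely seeding fewer would probably thin both dishes alike. The delay should suppress mainly the controls, provided their p53 signaling works. It is untested in this donor's cells, so I will rehearse both schedules and tell students that stress tolerance may contribute.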